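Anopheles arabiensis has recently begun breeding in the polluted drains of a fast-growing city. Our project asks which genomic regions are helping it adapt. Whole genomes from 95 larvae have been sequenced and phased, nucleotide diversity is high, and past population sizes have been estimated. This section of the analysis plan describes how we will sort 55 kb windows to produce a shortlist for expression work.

The key decision is to include unfinished sweeps in training, since adaptation to drains may be ongoing. A model that knows only fixation would usually file a centered partial hard sweep under linked, dropping it from our shortlist. Keeping soft calls would rescue very few.

We will therefore extend hard, soft, hard-linked, soft-linked and neutral with partial hard, partial soft and a linked version of each. Every class gets about 2,000 simulations matching our population history, missing sites and mispolarization rate. Partial sweeps end at frequencies drawn uniformly between 0.20 and 0.99, and soft sweeps begin at up to 0.20. The selected site occupies the sixth of 11 subwindows, or a random other one for linked examples. A convolutional network will read diversity, frequency-spectrum, linkage, iHS and SAFE summaries, normalized across subwindows with related statistics adjacent.

Roughly three quarters of partial hard sweeps should be identified, but perhaps only half of partial soft ones, with the original classes barely affected. Outside evidence is mixed, so adoption depends on beating a five-class model in a held-out confusion matrix split by sweep type and position.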